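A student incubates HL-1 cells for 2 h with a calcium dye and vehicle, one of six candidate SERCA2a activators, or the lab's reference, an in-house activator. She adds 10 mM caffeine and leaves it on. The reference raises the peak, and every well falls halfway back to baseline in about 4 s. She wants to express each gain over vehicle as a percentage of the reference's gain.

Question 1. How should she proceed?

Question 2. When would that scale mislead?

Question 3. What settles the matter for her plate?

Answer 1. She should scale as planned, using 100 × (candidate ΔF − vehicle ΔF) / (reference ΔF − vehicle ΔF), where ΔF is peak minus baseline.

Answer 2. It misleads when the reference also slows calcium clearance. A 2 h incubation with CDN1163 can stretch half-decay to tens of seconds, which may inflate its peak and undervalue cleaner candidates.

Answer 3. Her reference is a different compound, and every well clears as quickly as vehicle. There is no slowing to distort the scale.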